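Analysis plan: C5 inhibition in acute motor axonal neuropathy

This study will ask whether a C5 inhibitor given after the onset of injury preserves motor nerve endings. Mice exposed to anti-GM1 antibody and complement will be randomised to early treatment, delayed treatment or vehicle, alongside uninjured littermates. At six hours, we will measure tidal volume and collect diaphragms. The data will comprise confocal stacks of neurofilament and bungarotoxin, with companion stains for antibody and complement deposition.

The primary endpoint will be each animal's percentage of normal terminals, defined as 100 × normal / (normal + fragmented + absent). Fragmented terminals will always count as injured. Broken neurofilament can remain stained at six hours, so endpoints based on its presence could overstate preservation and conceal a benefit.

Because support for this endpoint is limited, an injured versus uninjured pilot will confirm the pattern and supply reference images. Criteria will then be locked.

At least 100 endplates per animal will be sampled using only bungarotoxin. A masked assessor will record continuous, distinct branches as normal, disconnected staining of any brightness as fragmented, and background-level staining as absent. Suspected discontinuities will be examined across z-planes.

Each treatment arm will be compared with vehicle, with the animal as the unit. All categories will be tabulated, and intensity and coverage will be secondary.

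Validity checks will require overwhelmingly normal uninjured littermates, agreement with a second masked assessor and similar antibody deposition across injured arms. Scores will be related to C3c, membrane attack complex and tidal volume. Permanent denervation will not be inferred.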